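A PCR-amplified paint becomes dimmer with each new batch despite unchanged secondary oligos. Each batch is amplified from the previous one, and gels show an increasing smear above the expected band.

Serial reamplification is almost certainly responsible. Each round compounds bias and loses useful oligos, while overcycling produces heteroduplexes and longer chimeras that smear upward.

Return to the original pool or earliest saved product. Amplify one master stock, freeze aliquots, and start every batch from those. With about 1 ng per 50 µl reaction, compare 8, 12, 16 and 20 cycles, and choose the fewest giving a strong, clean band. For more yield, run more reactions.

Hybridize the fresh and latest batches side by side to confirm. If even the original smears, reduce the template, replace the primers and check a no template control for carryover. If no early material survives, reorder the pool, because gel purification cannot restore lost sequences.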